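How far can you trust a marker's name? Beads sold for purifying astrocytes also pull myelin-forming cells out of young mouse brain, probably because some bear the same antigen. The resulting "astrocyte" RNA then includes another lineage's messages.

Or take cultured retina, where a neuronal stain measures axon regrowth. After loss of blood supply, more glial support cells crawl out, some take the stain, and regeneration is overstated. Each label has more owners than expected.

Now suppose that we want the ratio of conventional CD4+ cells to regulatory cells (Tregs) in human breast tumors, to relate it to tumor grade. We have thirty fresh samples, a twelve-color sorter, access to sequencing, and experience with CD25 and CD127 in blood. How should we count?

We too are taking a label into new surroundings, where additional cells may wear it and pad the count. CD127 is our bead or stain, and any Treg-like cell retaining it would push the ratio upward, making the tumor look less regulatory.

The evidence is small, but in breast tumors CD25+CD127+ cells can resemble activated Tregs. They also share Treg clones, inflating overlap if called conventional. We shouldn't discard them as we would bead contaminants, since they might be an intermediate. So report three counts: CD25-negative, CD25+CD127-low and double-positive. Compare FOXP3, CCR8, LAYN and CTLA4 across those groups, and provisionally keep the double-positive cells out of the conventional total.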